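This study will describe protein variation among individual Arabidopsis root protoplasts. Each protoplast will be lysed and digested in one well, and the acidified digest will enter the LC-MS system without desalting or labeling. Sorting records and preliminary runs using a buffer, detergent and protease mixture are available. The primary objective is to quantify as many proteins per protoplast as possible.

We will add fresh dithiothreitol (DTT), initially 1 mM, to the digestion mixture, because cysteine peptides otherwise escape identification through disulfides or oxidation. No alkylation will follow. Prompt acidification to about pH 2 and cold holding will preserve the free thiols. Searches will specify unmodified cysteine, with fixed carbamidomethylation disabled.

Protein counts may rise by several percent, but experience elsewhere is inconsistent. We will therefore first compare size-matched protoplasts with and without DTT on one plate, injected randomly and searched without match-between-runs or multi-cell references. DTT will stay if cysteine coverage improves without harming total identifications or digestion.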